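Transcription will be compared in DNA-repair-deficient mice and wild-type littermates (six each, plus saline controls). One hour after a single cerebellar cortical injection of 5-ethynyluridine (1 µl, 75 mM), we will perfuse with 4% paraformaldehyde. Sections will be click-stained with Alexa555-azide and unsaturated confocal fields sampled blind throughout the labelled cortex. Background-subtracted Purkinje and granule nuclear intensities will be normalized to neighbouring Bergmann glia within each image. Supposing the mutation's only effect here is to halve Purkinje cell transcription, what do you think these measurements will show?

A single injection creates a steep gradient of ethynyluridine, so raw nuclear brightness will depend strongly on distance from the needle. Bergmann glia are a good reference because their nuclei sit among the Purkinje somata, next to the granule layer, and see nearly the same concentration.

The ratios could still drift with distance if uptake or phosphorylation saturates differently among cell types. To create or conceal a twofold genotype effect, however, that drift would have to be large, and the groups would have to be imaged at systematically different concentrations. Here both receive the same dose and are sampled blind throughout the labelled cortex, so any drift should mainly add scatter.

The Purkinje-to-Bergmann ratio in mutants should therefore be roughly half the wild-type value, while the granule-to-Bergmann ratio should be unchanged. Saline controls should show only background. A one-hour pulse mainly reports new RNA synthesis, and the reference glia are unaffected under your assumption. With ratios averaged per mouse and six mice compared with six, the design is sound.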